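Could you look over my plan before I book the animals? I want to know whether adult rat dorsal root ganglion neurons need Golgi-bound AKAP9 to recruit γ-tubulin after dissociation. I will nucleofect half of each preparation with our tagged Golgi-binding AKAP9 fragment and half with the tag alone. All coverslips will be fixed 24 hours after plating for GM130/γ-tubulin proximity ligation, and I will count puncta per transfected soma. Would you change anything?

Most people would first try displacing AKAP9 with the fragment, and here that is the right choice. The fragment causes trouble in recordings that run for days, because it reduces viability and dying neurons pass for failures of regrowth. Those recordings call for fluorescently marked CRISPR knockout. Your coverslips are fixed at 24 hours, when the fragment is usable and knockout may not yet have depleted the protein. Go ahead, confirm displacement on a spare coverslip, count puncta blind, and compare the two conditions within each animal.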